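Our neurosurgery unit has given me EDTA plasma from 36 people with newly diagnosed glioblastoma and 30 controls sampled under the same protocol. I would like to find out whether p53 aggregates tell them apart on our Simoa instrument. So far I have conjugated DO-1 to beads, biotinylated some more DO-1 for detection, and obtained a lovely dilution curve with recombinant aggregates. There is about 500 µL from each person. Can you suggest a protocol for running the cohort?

Settle the detector on real plasma first. Healthy p53 assembles into dimers and tetramers, which offer DO-1 several binding sites and may persist in blood. Your present pair is therefore likely to give high control readings, however good its dilution curve looks.

1. Keep your beads and obtain biotinylated PAb240. DO-1 captures p53 in any conformation, while PAb240 detects an epitope that appears on unfolding.

2. Run at least ten patients and ten controls with each detector. Bath-sonicate 20 µL plasma in ice water for five minutes and add 80 µL diluent. Capture for 30 minutes at 30°C. Incubate with 0.3 µg/mL detector and then 150 pM streptavidin-β-galactosidase for ten minutes each, washing after every step.

3. Choose the pair that separates the groups with controls close to the blank. This is the decision that matters most. Expect PAb240 to win, even though DO-1 will probably be brighter on both plasma and recombinant aggregates. Then tune reagent concentrations for signal-to-blank ratio and dynamic range.

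4. Build a calibrator by coupling equal amounts of the two PEG-spaced epitope peptides to 15 nm carboxylated silica particles using EDC and sulfo-NHS. Your recombinant aggregates are too variable in size and structure for this job, so retain them as positive controls.

5. Fit the standards with a four-parameter logistic model and 1/y² weights, and report particle equivalents. The detection limit is the concentration corresponding to the blank mean plus 2.5 standard deviations.

6. Measure the remaining participants and calculate their ROC area separately from the pilot. Check that separation persists after normalising to total protein, and investigate very high samples for anti-mouse antibodies.

7. Use the same pair for pull-down and super-resolution imaging, looking for clusters larger than those from denatured monomer. PAb240 binds unfolded monomers too, so some signal may come from them.

The clinical evidence is still narrow, so validate any cutoff at another centre. Do not take a high value as evidence of a TP53 mutation or of glioblastoma specifically, since other brain tumours can also raise it.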